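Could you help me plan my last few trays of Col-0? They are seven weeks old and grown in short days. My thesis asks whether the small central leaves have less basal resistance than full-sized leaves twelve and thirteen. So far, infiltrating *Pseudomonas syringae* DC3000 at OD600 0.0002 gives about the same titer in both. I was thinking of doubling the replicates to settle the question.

Spend those trays on a second strain. DC3000 makes coronatine, which probably disarms the salicylic acid defenses favoring mature leaves, so extra replicates may just repeat the tie. Infiltrate an established coronatine-deficient mutant and its parent at your current dose, pairing ages within plants and verifying day-zero titers. After two days, calculate young minus mature mean log₁₀ CFU/cm² for each, and test the age × strain interaction. A positive gap confined to the mutant supports your hypothesis. Reports elsewhere conflict, so confirm the outcome in independent runs.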